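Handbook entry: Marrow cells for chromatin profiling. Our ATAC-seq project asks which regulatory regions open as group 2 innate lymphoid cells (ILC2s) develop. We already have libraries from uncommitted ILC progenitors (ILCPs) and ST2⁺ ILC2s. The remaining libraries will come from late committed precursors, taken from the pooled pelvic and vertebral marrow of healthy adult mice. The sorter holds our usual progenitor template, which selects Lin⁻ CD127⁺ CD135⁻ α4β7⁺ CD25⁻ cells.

Build a new template for these libraries. Surface α4β7 falls as IL17RB appears, so the saved template would send most late precursors to waste and leave you profiling a small, possibly unrepresentative remainder.

1. Prepare fluorescence-minus-one controls, because small boundary errors matter for rare cells. ILCPs provide the positive reference for PD-1 and IL18Rα, and ILC2s provide it for ST2 and IL17RB.
2. Gate live singlets and remove other lineages with CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119.
3. Take CD127⁺ CD135⁻ cells, which retains developing ILCs and excludes common lymphoid progenitors.
4. Accept every level of α4β7. This step matters most for recovery, because the integrin is still low when the precursors lose PD-1.
5. Record CD25 without gating on it. Roughly one ST2⁺ ILC2 in twenty lacks it, so a CD25⁻ gate cannot keep ILC2 chromatin out of the library.
6. Select ST2⁻ IL18Rα⁺ cells. IL18Rα persists through commitment and is lost only after ST2 appears, so choosing low expressers would discard the target.
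7. Collect the PD-1⁻ IL17RB⁺ quadrant. This separates late precursors from double-positive early precursors and PD-1⁺ IL17RB⁻ ILCPs.
8. Overlay α4β7 for these three fractions to check that it is high on ILCPs and low on your cells. Backgate before adding any other gate, so that you know its cost.
9. Stain a spare aliquot to confirm that T-bet and RORγt are absent. GATA3 cannot assign the stage, since it is already high in ILCPs and dips somewhat in late precursors.
10. Test developmental potential on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF. Most progeny should be CD25⁺ ICOS-high after five days.

The evidence for this stage order is still limited. Do not describe every cell in a library as committed without clonal assays, and revalidate the gates for inflamed mice, other tissues or other species.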